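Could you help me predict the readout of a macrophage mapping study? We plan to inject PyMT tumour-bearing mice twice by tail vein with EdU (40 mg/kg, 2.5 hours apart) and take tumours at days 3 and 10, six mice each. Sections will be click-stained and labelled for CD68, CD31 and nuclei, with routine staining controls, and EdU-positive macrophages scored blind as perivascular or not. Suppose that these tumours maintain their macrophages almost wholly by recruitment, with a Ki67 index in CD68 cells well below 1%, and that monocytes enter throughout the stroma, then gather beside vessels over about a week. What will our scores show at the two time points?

EdU is incorporated only by cells making DNA while it is available, and free EdU clears within roughly an hour or two of each injection. Your two doses therefore give a pulse of a few hours. This labels the rapidly cycling monocyte precursors in the marrow, whose progeny enter the blood over the next few days and then largely stop dividing. Classical mouse monocytes circulate for only about a day, so the tumour receives a dated wave of labelled cells that keep their label as they become CD68-positive macrophages.

The pulse would also label any macrophage in S phase within the tumour, and that cell could be mistaken for a new arrival. For this to distort your map, local division would have to supply a sizeable share of the labelled cells. Here, Ki67 is well below 1%, and only some of those cells will be in S phase, so local labelling should reach a few macrophages per thousand at most. By contrast, the pulse should label roughly tens of percent of the monocytes arriving at the peak of the wave, in a tumour that depends on recruitment. Local division is too small a contribution to change the pattern.

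At day 3, you should find EdU-positive macrophages scattered through the stroma, with most scored as non-perivascular. Some will lie beside vessels by chance or because they have just crossed the wall. By day 10, the cohort will have had about a week to relocate, and a clearly larger fraction, probably the majority, should score as perivascular. The labelled share of all macrophages may have fallen by then as unlabelled recruits arrive, so express the result as the perivascular percentage of EdU-positive macrophages in each mouse. The rise in that percentage will reflect recruited cells taking up positions beside vessels as they mature.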